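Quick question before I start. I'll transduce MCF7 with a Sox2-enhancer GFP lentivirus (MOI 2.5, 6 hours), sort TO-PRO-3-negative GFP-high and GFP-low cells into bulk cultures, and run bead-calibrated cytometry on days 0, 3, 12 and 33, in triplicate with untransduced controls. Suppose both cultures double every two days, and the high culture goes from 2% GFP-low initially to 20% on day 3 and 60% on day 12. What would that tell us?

The first thing to check is whether the initial 2% of GFP-low cells could simply have outgrown the rest. With a two-day doubling time, the whole culture expands about 2.8-fold by day 3. To reach 20%, those cells would need to expand 28-fold, doubling roughly every 15 hours. Reaching 60% on day 12 would take about a 1,900-fold expansion, or a doubling every 26 hours. Your sorted low culture doubles every 48 hours, and at that rate the carryover would stay near 2%. Even if the high cells stopped dividing altogether, ordinary growth of the carryover would give only about 5% by day 3, so sorting impurity cannot reasonably explain the rise.

The other question is why individual cells dim. Cells near a gate can drift across it, although well-separated gates and bead calibration make measurement drift a poor explanation for a shift this large. GFP can also fall through vector silencing or, if you sort within a few days of transduction, through dilution of unintegrated vector and carried-over protein. Waiting a week or two before sorting largely removes the latter, and a constitutive reporter in the same backbone would gauge silencing. These affect the biological interpretation, but they still involve high cells becoming low.

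The result would tell you that GFP-high cells or their descendants give rise to GFP-low cells, beginning within three days and accounting for most of the low population on day 12. You can report that as loss of the reporter-high state. Calling it a change in endogenous Sox2 or stemness would need a separate measurement, and reversibility would be shown by high cells emerging in the low culture beyond its own carryover. Day 33 will show whether the two cultures approach a similar mixture.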